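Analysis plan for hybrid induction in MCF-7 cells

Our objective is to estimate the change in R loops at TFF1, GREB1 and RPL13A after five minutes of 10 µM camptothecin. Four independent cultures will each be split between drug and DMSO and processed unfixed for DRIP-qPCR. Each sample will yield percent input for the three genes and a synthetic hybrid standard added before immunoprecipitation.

The primary estimate will use dishes rinsed with PBS and held in drug-free medium for 15 minutes at 37°C before SDS/proteinase K lysis. We specify this because lysing during drug action makes Top1 cuts irreversible, which probably frees nearby hybrids during extraction. That loss falls mainly on the camptothecin arm, and normalization cannot remove it.

For each culture, we will calculate N = gene percent input / standard percent input, followed by induction = N(drug) / N(DMSO).

Because the interval is provisional and the mechanism unproven, three checks will accompany the estimate.

1. Additional dishes will be lysed without recovery and analyzed separately. A flat result there will not count as evidence against induction.
2. Potassium-SDS precipitation will measure protein-linked DNA at the same genes. If enrichment remains at 15 minutes, we will adopt the shortest interval that returns it near baseline.
3. Cells expressing inactive RNase H1 will be crosslinked as the pulse ends for R-ChIP. A gain present there and after recovery, but absent on immediate lysis, will be read as pointing to extraction loss.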